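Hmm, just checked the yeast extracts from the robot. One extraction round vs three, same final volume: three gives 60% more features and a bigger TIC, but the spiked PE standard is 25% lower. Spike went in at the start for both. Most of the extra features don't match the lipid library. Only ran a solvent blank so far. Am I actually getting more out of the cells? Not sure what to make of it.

Possibly a little, but my bet is that most of the gain is background from the extraction. Each round adds solvent, septum punctures and contact with consumables, all concentrated into the same final volume. That would explain the unmatched features, and ion suppression would explain the lower PE. Extra rounds should recover at least as much of a spike added at the start. A solvent blank can't settle this because it skips the process.

Run cell-free process blanks with one and three rounds alongside the yeast, in triplicate, with the standard and every puncture and mixing step. If the extra features appear in the three-round blank, they're background. You can also check today's data for series spaced 74.02 apart (silicone) or 44.03 apart (PEG). Silicone usually comes from septa, where repeated piercing cracks the PTFE face and lets solvents like MTBE reach the backing. If you see it, switch to plain PTFE discs and a conical side-port needle, since blunt needles can core them. The discs don't reseal, so keep waiting vials at about 4 °C and check for evaporation by weighing. For PEG, check plastics, detergent residue and solvents. Features found only with cells could be real, including polar material carried over from the aqueous phase, so leave more clearance above the interface if you're separating layers.

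To explain the PE, add a different labeled PE to both final extracts just before injection. If it also reads about 25% lower after three rounds, that's suppression. Diluting both extracts fivefold is a quick alternative, as the gap should shrink. If the late spike is unaffected, you're losing PE during prep, probably through longer drying or incomplete redissolving, so stop at dryness and mix longer in an IPA-rich solvent.

Judge yield by known yeast lipids, such as PC 32:2, PE 34:2, PI 34:1 and the main triglycerides, rather than TIC or feature count. Ratios to class-matched standards help, but the clearest test is to collect and analyze each round separately. If round three adds less than about 5%, drop it. Do the same for round two, but check phospholipids and lysophospholipids first, since one round tends to leave some behind. If later rounds still hold plenty, bead-beat the cells for about five minutes with cooling first, because the yeast wall often limits extraction.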